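In western blots of human frontal cortex detergent extracts, Millipore's rabbit polyclonal antibody against the Kunitz protease inhibitor (KPI) domain of amyloid precursor protein (APP) detects an extra band near 100 kDa. Only the upper band, near 120 kDa, aligns with signals from antibodies specific to APP's cleaved, secreted forms, sAPPα and sAPPβ. Summing both bands as "secreted APP" therefore counts an unidentified protein.

The extra band may be immature APP or the related protein APLP2, although a soluble APP fragment cut elsewhere is also possible. Neither band is detectably altered in Alzheimer's frontal cortex. Whether including the extra one distorts other group comparisons isn't established.

Even the upper band cannot prove secretion, because sAPPα, sAPPβ and full-length APP can all carry the KPI domain and run close together.

Check one or two of your own extracts first.

1. A workable recipe is 30 μg of protein per lane on a 7.5% SDS gel. Probe with anti-KPI (1:500) and IBL mouse anti-sAPPα (1:100) in separate fluorescence channels. Probe adjacent lanes separately with IBL anti-sAPPβ (1:100), since it is also a rabbit antibody.

2. Compare the KPI signal with the upper band from each cleavage-specific antibody, because their lower bands come from the splice form APP695, which lacks KPI. Use both antibodies, since sAPPα and sAPPβ can migrate differently.

3. If all the KPI signal aligns, quantify it as pooled KPI-containing APP (APP-KPI). If a KPI band matches neither upper band, report only the aligned band as pooled APP-KPI. Measure the other separately and see whether including it changes your conclusion. If it does, report both results.

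4. Before claiming secretion, probe a separate lane for APP's intracellular C-terminus, which the secreted forms lack. If that antibody marks the upper band, quantify with the cleavage-specific antibodies instead. If it does not, and a full-length positive control works, treat the band as mostly cleaved APP.

Cleavage in a tissue extract still does not show release from cells. To enrich secreted forms, first try a detergent-free, high-speed supernatant and repeat the C-terminal check.

A band of similar size also appears in human cerebrospinal fluid. Whether the extra band appears with other anti-KPI antibodies, brain regions, species, cell lysates or culture media isn't established. Run the alignment check in all these cases. The IBL cleavage-specific antibodies do not detect it, so quantify both of their bands as usual.

If anti-KPI is your only antibody, report each band separately and make no claim about secretion.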